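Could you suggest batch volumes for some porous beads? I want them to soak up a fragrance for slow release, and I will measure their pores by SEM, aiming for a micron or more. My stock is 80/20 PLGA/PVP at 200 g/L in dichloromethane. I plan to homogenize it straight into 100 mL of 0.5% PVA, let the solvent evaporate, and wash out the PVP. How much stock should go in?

Pores form where PVP sat as the droplets hardened, and their size peaks within a narrow oil-to-water window. Add 2 mL, which is 0.02 times your bath volume. Staying below dichloromethane saturation, roughly 1–1.5% v/v, seems sensible for trapping PVP but undershoots. Expect submicron pores at 1%, micron-scale pores at 2–2.5%, and small pores or none from 3%. The evidence for this window is thin, so image batches made with 1.5, 2, 2.5 and 3 mL before adjusting anything else.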